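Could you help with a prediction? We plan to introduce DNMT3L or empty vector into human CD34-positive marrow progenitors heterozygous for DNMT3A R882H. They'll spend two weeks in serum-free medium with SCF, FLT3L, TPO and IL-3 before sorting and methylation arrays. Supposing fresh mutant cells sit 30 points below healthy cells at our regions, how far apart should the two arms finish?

Possibly well under 30 points, because both arms carry their own source of the activity you hope to raise. A background supply lifts the comparison group and conceals part of any extra contribution. In mice, gut microbes induce the immune signal IL-18, which probably explains why a mutation that increases it can look inert in the intestine until the animals are raised germ-free.

Your background source would be the normal DNMT3A allele. If it repairs some of the deficit during expansion, even complete rescue will look modest beside the control.

Mouse progenitors with the equivalent R878H mutation do partly remethylate on empty vector, probably because cytokine culture maintains high DNMT3A, while those without the enzyme hardly change. For human cells in your medium, that is only a suspicion. Settle it by comparing fresh cells with two-week empty-vector cultures from the same donors. Then size the experiment on whatever gap remains. If only 15 points are left, you'll need roughly four times the samples.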